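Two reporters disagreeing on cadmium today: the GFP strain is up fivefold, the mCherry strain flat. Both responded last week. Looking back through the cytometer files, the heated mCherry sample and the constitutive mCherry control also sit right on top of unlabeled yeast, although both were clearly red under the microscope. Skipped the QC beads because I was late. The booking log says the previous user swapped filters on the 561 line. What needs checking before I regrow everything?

Check the filters on the 561 nm line first, and don't regrow anything yet. A constitutive control that is red under the microscope but looks unlabeled on the cytometer points to detection, and the swap probably wasn't reversed. mCherry typically uses a 610/20 bandpass behind a roughly 600 nm longpass mirror. Compare both with the instrument's standard layout, including slot, orientation and seating, or ask the previous user or facility manager. Look at the actual filters, because the software labels usually won't reflect a swap.

If those are right, check that the 561 laser is on and warmed up, then that you recorded the correct detector at last week's voltage or gain. Look through any other 561 channels in today's files too, since the signal may have landed in one.

Then run the QC beads, followed by unlabeled and constitutive mCherry yeast. Beads failing in just the mCherry channel suggest its filter or detector. Failure across all 561 channels suggests the laser, its delay or alignment, or a misplaced mirror early in the path, which is a job for facility staff. Once the controls separate as they did last week, rerun the heated and cadmium samples with their untreated controls.

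Meanwhile, keep the remaining samples cold and dark. mCherry is stable, so a same-day rerun should be informative, although continued maturation may shift the values a little. If the instrument can't be fixed today, use another cytometer with a 561 laser or quantify microscope images at a fixed exposure.

The GFP result is probably fine because it uses the 488 line, but rerun it alongside. You only need to regrow if the samples are gone, or if the cadmium sample stays flat once the mCherry controls read properly.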